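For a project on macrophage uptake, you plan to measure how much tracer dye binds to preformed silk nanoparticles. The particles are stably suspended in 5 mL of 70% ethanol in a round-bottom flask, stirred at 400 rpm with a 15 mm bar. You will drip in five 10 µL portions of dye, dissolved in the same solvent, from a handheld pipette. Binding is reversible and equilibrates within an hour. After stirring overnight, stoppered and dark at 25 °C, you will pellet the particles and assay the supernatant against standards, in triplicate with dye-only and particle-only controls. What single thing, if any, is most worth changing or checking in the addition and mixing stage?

Addition rate and mixing are critical in nanoparticle work when the product forms during mixing. In silk nanoprecipitation, for example, local solvent composition fixes particle size before the liquid becomes uniform, and the outcome is effectively irreversible. Here the particles already exist, and the measured quantity is a reversible binding equilibrium. The addition can matter only if it changes the final composition or causes lasting damage.

Solvent shock is excluded because dye and particles are both in 70% ethanol. The five portions total 50 µL, about 1% of the volume, so dilution is small and calculable. Each drop will briefly expose nearby particles to concentrated dye, but a 15 mm bar at 400 rpm should blend 5 mL within seconds. Any uneven initial loading then has the whole night to redistribute, against an equilibration time of under an hour. A syringe pump or a different drip rate would lead to the same endpoint.

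Handheld delivery of a volatile solvent introduces some volume error, typically a few percent at this scale. The dye-only controls reveal the amount actually delivered, along with losses to the glass, and the triplicates show the scatter. Stoppering limits evaporation, darkness prevents photobleaching, and the fixed temperature keeps the equilibrium consistent. The suspension is stated to be stable, so there is no particular reason to expect moderate stirring to aggregate it, and any background from shed silk appears in the particle-only control.

The result will describe binding in 70% ethanol. Retention in macrophage medium is a separate question that no change in mixing would answer.

Nothing in the addition and mixing stage poses an appreciable risk to this measurement, and it can go ahead as planned.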